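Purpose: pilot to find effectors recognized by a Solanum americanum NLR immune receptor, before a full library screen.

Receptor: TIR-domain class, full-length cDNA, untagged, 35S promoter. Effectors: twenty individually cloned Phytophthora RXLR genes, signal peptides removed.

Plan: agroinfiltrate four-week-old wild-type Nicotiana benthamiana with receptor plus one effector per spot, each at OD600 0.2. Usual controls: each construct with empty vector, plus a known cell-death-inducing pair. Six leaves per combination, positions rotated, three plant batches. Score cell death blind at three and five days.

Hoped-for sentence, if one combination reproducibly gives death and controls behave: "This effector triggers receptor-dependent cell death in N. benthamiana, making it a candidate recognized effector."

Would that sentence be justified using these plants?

Let's start with whether these plants can support the receptor's signalling. A TIR-domain NLR needs EDS1 and its partners, with cell death relying largely on the helper NRG1. Wild-type N. benthamiana has that machinery, and the connection runs through conserved small molecules, so a Solanum receptor should be able to use it. Yours is also full length and untagged, so there's no missing domain or interfering tag.

Could you get death without the pairing? The receptor might be autoactive under 35S, or an effector might be toxic or recognized by one of the plant's own receptors. But each construct is tested with empty vector, so those would show up as death with a single partner. Those spots also cover a reaction to Agrobacterium, and a combined OD600 of 0.4 is modest. Leaf position, plant variation and hopeful scoring are handled by rotation, three batches and blinding.

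What about two mild stresses adding up? If the receptor simply left tissue close to dying, I'd expect several of the twenty effectors to tip it over, so the other nineteen give you a useful specificity comparison. One effector could still act indirectly, perhaps through a host protein, but that death would remain receptor-dependent. Your sentence says "candidate" and claims neither direct binding nor resistance in S. americanum.

Then there are the effectors that might express poorly or suppress cell death. They could make you miss a real match, which would matter if you were declaring the negatives unrecognized. You're only making a claim about a positive, though, and a missed effector doesn't undermine that.

So if one combination reproducibly kills the tissue while neither partner does alone, you'll have shown just what you propose to say. Yes, the sentence would be justified in these plants, and I'd run the pilot as planned.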